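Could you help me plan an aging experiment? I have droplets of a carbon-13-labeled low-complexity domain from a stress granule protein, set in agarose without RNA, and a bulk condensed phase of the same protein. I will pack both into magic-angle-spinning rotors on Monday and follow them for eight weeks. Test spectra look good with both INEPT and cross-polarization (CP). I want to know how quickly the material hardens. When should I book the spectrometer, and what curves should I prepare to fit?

Prepare a separate curve for each signal. Expect CP, which reports rigid protein, to appear within hours, grow and eventually level off. Allow INEPT, which reports mobile segments, to dip slightly and then rise for weeks with sharpening lines, even after CP plateaus.

A decay fit would miss that rise. Droplets can form a solid shell around a liquid interior, where the remaining protein probably tumbles faster with age. More signal then survives the INEPT delays, which can outweigh the loss of mobile molecules.

1. Record both spectra immediately after packing and repeatedly for two days. Assume that the first point may already contain solid.
2. Fit the two early slopes independently. They need not balance, possibly because solid forms from protein with intermediate motion that neither experiment sees.
3. Book weekly sessions through week eight, and keep them even if CP stops changing. Allow roughly 10% intensity uncertainty between sessions.
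4. Track integrals and linewidths. Narrowing and newly resolved J multiplets suggest faster motion.
5. Measure the proton and carbon transverse relaxation times, T2H and T2C, at early and late ages. Divide each INEPT area by exp(−tH/T2H − tC/T2C), where tH and tC are the total transfer delays. If the gain disappears, you need no extra liquid protein to explain it.
6. Age parallel samples for all eight weeks. Run their supernatants on gels, looking for fragments from proteolysis or a strengthening intact band from dissolution. Confirm by microscopy that droplets persist.
7. Analyze the bulk rotor separately. It may show slower CP growth, almost no dip and a smaller rise, though you cannot separate the effect of surface area from that of agarose here.

The evidence for this pattern is narrow, and results differ between labs. Let your own spectra establish whether it occurs, when it starts and how large it is.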